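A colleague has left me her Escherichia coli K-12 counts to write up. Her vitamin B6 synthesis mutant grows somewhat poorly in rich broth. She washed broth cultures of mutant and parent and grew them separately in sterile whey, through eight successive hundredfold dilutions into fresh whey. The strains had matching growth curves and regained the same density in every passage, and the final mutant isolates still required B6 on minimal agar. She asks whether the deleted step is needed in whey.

Stored cofactor can make a mutant look normal when an assay covers only a few doublings. Here, eight hundredfold passages amount to 8 × log2(100), or about 53 doublings. No reserve from the broth could survive that dilution and still support growth, so a B6-limited preculture would add nothing.

I'll compare the growth rates and yields as usual and report that the deleted step is dispensable in whey under these conditions. Supply from the whey is the natural explanation, and she can follow that up if she wants the mechanism.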